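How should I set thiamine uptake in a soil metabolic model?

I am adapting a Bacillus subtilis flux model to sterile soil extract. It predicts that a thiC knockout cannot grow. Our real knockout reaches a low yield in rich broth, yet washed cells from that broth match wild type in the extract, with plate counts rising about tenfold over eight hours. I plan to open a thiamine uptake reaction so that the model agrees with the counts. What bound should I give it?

Best answer: Counts like these can arise in two ways. The extract may feed the mutant, or the cells may be living on thiamine collected in the broth. Washing does not remove internal thiamine pyrophosphate, and enzymes reuse it as it is shared among daughter cells. A starting content Q allows about log2(Q/Qmin) doublings, where Qmin is the minimum needed in extract. Your tenfold rise is only 3.3 doublings. The low broth yield does not show that the cells were empty, because their needs in extract may be smaller.

A steady-state model has no term for an inherited pool, so fitting uptake now could give your soil a vitamin source that does not exist. First repeat the assay with depleted cells.

1. Confirm that the knockout needs thiamine in defined medium. If it does, leaving thiamine out entirely will give you no usable culture.
2. Run a dilution series and pick a concentration that lowers yield while keeping cells viable.
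3. Grow knockout and wild type in that medium with limiting and with ample thiamine, so that depletion is separated from the change of medium.
4. Put each culture into extract with and without thiamine. Titrate this dose separately, as it may need to be much higher.
5. Calculate log2(final count/initial count), recording any loss on transfer separately. Start dilute enough to allow many generations, and watch for a late plateau.

If only the depleted knockout stalls and thiamine restores growth, your model was probably right, and these counts do not justify opening uptake. If it keeps pace throughout, measure thiamine and its precursors in the extract and base the bound on their consumption. If rescue fails, check for starvation damage, poor delivery or a separate role for an intermediate, testing the last with early and late pathway mutants.

Such masking has been inferred from growth with a different species and cofactor, so treat it here as an explanation to exclude.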